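A blot for self-attached biotin is meant to show that a biotin-tagging enzyme works. Yet unfused AirID gives no band even when active, possibly because it offers no accessible lysines to tag.

A rotating rod is meant to measure recovery in spinally injured rats. Many capable animals simply decline to hold on, and their zeros understate what they can do. Both tests demand something besides the ability being judged.

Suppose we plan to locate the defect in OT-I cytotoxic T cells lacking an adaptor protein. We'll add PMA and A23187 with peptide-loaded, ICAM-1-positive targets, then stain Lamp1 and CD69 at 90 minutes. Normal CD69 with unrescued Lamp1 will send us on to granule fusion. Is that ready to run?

This test also has a second demand. As the enzyme needs lysines and the rat needs willingness, the T cell needs a grip. The drugs bypass receptor signalling, but robust degranulation can still depend on integrins engaging the target, so we could condemn healthy granule machinery. Laboratories report mixed results, so check this in your cells.

Add drugs-only wells, and drugs-plus-target wells with 10 µg/mL LFA-1-blocking antibody or isotype control. Subtract drugs-only Lamp1 from the combined response. Selective loss of that increment suggests failed contact. You can watch a rat refuse, but a Lamp1 stain won't show a cell letting go, so count conjugates between differently labelled cells too. Turn to fusion only once adhesion and integrin pulling prove intact.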